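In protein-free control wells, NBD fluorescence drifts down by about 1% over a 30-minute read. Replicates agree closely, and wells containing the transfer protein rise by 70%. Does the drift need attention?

No. A 1% fall over 30 minutes is negligible beside a 70% rise, and with closely agreeing replicates you have a stable baseline and a working assay.

A drift that small is usually slight photobleaching of NBD or the plate settling to the reader's temperature, since NBD gets dimmer as it warms. It isn't worth an experiment to find out which. The flat control also shows that your liposomes exchange very little labelled lipid on their own during the read.

I would keep the settings as they are and handle the data in the usual way:

- Run protein-free wells on every plate, with the same volume of protein storage buffer, so that they see the same conditions as the samples.
- Subtract their mean trace at each time point. Here that shifts the endpoint by only about one percentage point, so it won't change your conclusion.
- Compare proteins or concentrations using the initial, linear part of the curve, because different rates can end at similar plateaus.
- If you are using a dequenching format, add detergent at the end and express the signal as a fraction of that maximum, which helps comparisons between liposome batches.

The drift would only matter if you later measured a very weak mutant whose signal changed by just a few percent. In that case, letting the plate reach temperature for about 10 minutes before adding protein and reading less often should flatten the baseline further. For the present measurements, show the control trace alongside the others and carry on.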